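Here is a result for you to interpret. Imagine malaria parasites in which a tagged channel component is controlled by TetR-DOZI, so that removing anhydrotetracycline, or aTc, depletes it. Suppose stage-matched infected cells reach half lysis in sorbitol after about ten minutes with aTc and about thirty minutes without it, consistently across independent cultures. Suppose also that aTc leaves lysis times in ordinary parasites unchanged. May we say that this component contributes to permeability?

Yes, we may. Recall when a comparison inside one line gets us into trouble. A tagged, chimeric channel line of Plasmodium falciparum can have poor transport even while it receives aTc. If its two arms then look alike, we might declare the protein unnecessary when neither arm was normal. Before interpreting that sort of null result, we would measure the unmodified parent alongside them.

Now look at our numbers. Permeability goes as the reciprocal of the half-time, so we have one tenth per minute against one thirtieth per minute. Withdrawal takes away about two-thirds of the activity. A defect shared equally by both arms cannot produce a difference between them. Could the drug itself produce it? We were told that aTc does not alter this readout, so that is covered too.

Our question was whether the protein contributes, and the answer holds wherever the starting level lies relative to the parent. So use the ordinary two-arm comparison, state the drop relative to the culture on aTc, and conclude that the component contributes to permeability.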